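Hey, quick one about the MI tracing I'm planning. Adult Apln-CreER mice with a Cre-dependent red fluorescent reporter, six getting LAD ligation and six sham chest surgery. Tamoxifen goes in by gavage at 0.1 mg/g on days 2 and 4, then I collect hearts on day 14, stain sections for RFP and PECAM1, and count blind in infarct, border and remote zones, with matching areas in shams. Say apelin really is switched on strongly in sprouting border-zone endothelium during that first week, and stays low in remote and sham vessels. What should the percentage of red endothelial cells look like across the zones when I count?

Let's draw the timeline first. A cell turns red if it expresses Apln-CreER while tamoxifen is around, and its descendants stay red. Doses on days 2 and 4 cover roughly days 2 to 6 or a little beyond, which overlaps the sprouting we're assuming. Apelin can fall again by day 14 without erasing the label.

Now, could we get recombination without tamoxifen? CreER can leak, particularly with high expression and a sensitive reporter. But leak accumulated before surgery would appear in shams and remote myocardium too. Extra leak after injury would occur in the very cells that switch apelin on, so it would blur the timing while preserving the spatial pattern. To matter, it would have to rival two tamoxifen doses, and it is usually far less efficient. A few infarcted mice given only oil would measure it if we want a strict claim about the window.

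We should also consider the core, where many original vessels die. Vessels growing in from the border carry their label with them, so a high red percentage there can rest on few cells and needn't mean that apelin was induced locally.

So we expect a clearly raised percentage of red PECAM1-positive cells in the border zone, substantial but more variable labelling in the revascularised infarct, possibly matching or exceeding the border, and low levels in remote myocardium, close to those in all sham areas. The baseline needn't be zero, and incomplete recombination will keep the border below 100%.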